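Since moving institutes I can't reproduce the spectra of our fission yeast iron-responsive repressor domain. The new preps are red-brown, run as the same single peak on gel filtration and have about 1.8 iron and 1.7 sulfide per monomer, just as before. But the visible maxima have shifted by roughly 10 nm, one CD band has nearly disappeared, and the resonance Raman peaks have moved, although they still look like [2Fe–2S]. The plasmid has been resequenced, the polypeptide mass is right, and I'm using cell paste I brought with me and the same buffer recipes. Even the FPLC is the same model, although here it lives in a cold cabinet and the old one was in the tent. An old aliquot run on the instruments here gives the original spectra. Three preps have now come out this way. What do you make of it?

The likeliest cause is oxygen during purification. Assuming the tent was anaerobic, your chromatography has moved into air, and degassed buffers soon pick up oxygen through reservoirs and tubing. The old aliquot clears the spectrometers, and the shared paste largely clears expression.

You probably still have a [2Fe–2S] cluster, but in a changed environment, which iron analysis and gel filtration would miss. I would consider these explanations, in order:

- Oxygen has altered the ligation or local fold. If this is Fep1, air can shift some of the cluster to different cysteines with little change in iron or sulfide content. The effect of air varies between proteins, so test your construct as below. Spare cysteines could also form disulfides. A disulfide costs only 2 Da, and sulfur adducts can be lost on reduction, so the correct mass doesn't exclude this.
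- A buffer component differs despite the recipe. Spent reductant is the main candidate, followed by a pH shift in the cold, especially with Tris. Make fresh buffer and check the pH at working temperature.

The deciding experiment is to split one anaerobic lysate, using the same buffer batches and temperature. Purify half entirely in a tent, borrowed if necessary, with gravity affinity and desalting columns, and put the other half through the cabinet FPLC. Compare absorption and CD in sealed cuvettes, using the vanishing band as your readout. For a quicker first look, expose a little old sample to air in the cold for the length of a prep, alongside a sealed control. Conversion to the new spectrum would be strong evidence.

If the two halves give different spectra, move the purification back inside, however good the yield and loading are in air. Gravity columns may be all you need. Without a tent, use argon-sparged buffers, PEEK tubing and sealed collection vials, and check each batch's spectra against the originals. If both halves look altered, check the tent's oxygen level, then compare reagent lots and water.

You may be able to rescue the three preps with 5 mM DTT anaerobically, or by stripping and reconstituting the cluster. Keep their data separate unless both the CD and Raman spectra return to the originals.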